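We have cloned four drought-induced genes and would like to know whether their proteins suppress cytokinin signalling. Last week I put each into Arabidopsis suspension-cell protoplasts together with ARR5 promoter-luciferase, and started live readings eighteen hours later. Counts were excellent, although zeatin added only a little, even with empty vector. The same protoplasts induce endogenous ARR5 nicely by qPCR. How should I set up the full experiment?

The eighteen-hour gap before your first reading stands out. By then basal light is high, presumably from accumulated luciferase, and most induction is masked. Endogenous transcripts remain inducible overnight, so your qPCR cannot vouch for the reporter. Longer luciferin equilibration is unlikely to help.

You also need a B-type response regulator. Even when read early, the reporter alone may gain under ten percent in integrated light. Co-expressing ARR2 enlarges the hormone-specific signal roughly seven- to thirtyfold.

1. Run a pilot with starts at six to eight hours and 0.5–2 µg ARR2 plasmid, choosing the largest response relative to scatter. The timings below come from one dark-grown culture.
2. In the morning, transfect about 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 (or your pilot dose) and 1–2 µg candidate. Equalise total DNA, make four to six replicates, and work at about 25 °C.
3. Include reporter alone, ARR2 without candidate, and candidates without ARR2. Add ARR2 plus ARR22, which should block induction, and ARR2 plus non-phosphorylatable ARR22, which should not.
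4. At hour six, divide each transfection between two wells, add D-luciferin to 200 µM, and read every five minutes.
5. At hour seven, give one well trans-zeatin to 1 µM and the other mock. Continue until hour seventeen.
6. Use the pretreatment area under the curve (AUC) as basal activity. After treatment, calculate S = AUC(zeatin) − AUC(mock), and report inhibition as 1 − S(ARR2 plus candidate)/S(ARR2). Ratios of total light would understate the effect.
7. Confirm that your proteins are expressed, and normalise to co-transfected GFP if transfection varies.
8. Retest hits against constitutively active ARR2 D80E, which should escape inhibitors of the upstream phosphorelay.

The assay is best supported for strong inhibitors, and too much ARR2 might conceal weak ones. Before calling any gene negative, titrate ARR22 to make sure you can see partial inhibition.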